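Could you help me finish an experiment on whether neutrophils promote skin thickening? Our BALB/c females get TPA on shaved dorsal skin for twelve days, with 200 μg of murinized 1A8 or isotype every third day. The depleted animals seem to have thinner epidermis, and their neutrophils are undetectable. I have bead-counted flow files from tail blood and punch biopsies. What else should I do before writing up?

Reopen those files and look for a monocyte increase, which your antibody can cause even when depletion is perfect. Calculate monocytes per microliter and per punch, then depleted-to-isotype ratios with confidence intervals. This effect is only thinly documented, so your own numbers matter most. Ratios tightly around one let you write up. An increase means the thinner epidermis could reflect either cell change. In that case, repeat using rat 1A8 and its own control, verifying steady monocytes and adequate skin depletion, as it is less efficient. Seeing thinning again would support a neutrophil role.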